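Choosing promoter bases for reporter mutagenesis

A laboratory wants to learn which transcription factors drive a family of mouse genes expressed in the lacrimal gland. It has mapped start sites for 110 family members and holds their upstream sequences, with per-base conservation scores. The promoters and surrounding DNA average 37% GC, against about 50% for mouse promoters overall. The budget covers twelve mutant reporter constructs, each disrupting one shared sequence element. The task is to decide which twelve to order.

The constructs can test only elements that reach the candidate list, so build that list under two backgrounds. A model trained on this family's DNA treats short AT-rich sites as unsurprising. Real elements, such as homeodomain sites, may then be too modestly enriched to survive a search over all possible motifs.

1. Remove recent gene duplicates. Take 200 bases upstream of each start site, extending to 500 in a second pass.
2. Train one background on a few kilobases around these start sites and another on all mouse promoters. Run MEME identically with each, add Weeder, and pool every candidate. This step matters most, because either background can lose motifs that the other finds.
3. Mask the dominant motif, mask an equal length in controls, and search again. Masking does not replace the second background.
4. Scan with the candidates and known binding matrices. Loosen a threshold only if the proximal peak grows with few extra distant matches.
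5. Test position by comparing k proximal sites with m sites in an equally long adjacent upstream window, using a one-sided binomial test with k + m trials and probability 0.5.
6. Test enrichment with 10,000 dinucleotide-preserving shuffles. Divide the observed count by the shuffled mean, and take p as the fraction of shuffles reaching that count.
7. Test whether site bases are more conserved than other promoter bases with a one-sided rank-sum test. Correct all three tests for the number of motifs.

Spend the constructs first on conserved sites of motifs passing all three tests. Plot positions before discarding the rest, since narrow peaks can escape window comparisons, and confirm that any established elements were recovered. Support for this approach comes from one gene family, and a candidate found only under the genome-wide background may be a compositional artifact until tested.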